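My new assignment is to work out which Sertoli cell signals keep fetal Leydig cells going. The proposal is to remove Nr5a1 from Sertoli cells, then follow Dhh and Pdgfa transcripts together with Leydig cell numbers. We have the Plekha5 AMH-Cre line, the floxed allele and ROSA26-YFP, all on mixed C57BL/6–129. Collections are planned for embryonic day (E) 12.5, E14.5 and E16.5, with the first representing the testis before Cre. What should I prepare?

The whole sequence of events hangs on that first sample, so I need to test it. In this line and background, YFP is on in essentially all Sertoli cells by E12.5, earlier than one would expect. NR5A1 is still in those cells and is undetectable at E13.5. An NR5A1 stain alone could reassure me about a baseline in which Cre had already worked. Other labs' results are mixed, which means our colony has to supply the dates.

First, I'll set up timed matings for embryos with Cre, the reporter and wild-type Nr5a1. I'll immunostain E12.5 and E14.5 testes for YFP and compare the fraction of Sertoli cells labeled. This is the step that matters most, since even partial labeling at E12.5 means that stage isn't before Cre.

Second, if E12.5 is labeled, I'll decide whether I need the onset. Full labeling tells me only that the reporter recombined by then, and a start date requires an earlier negative stage. I could try E11.5 and adjust from there, without assuming it will be negative. Sertoli cells are barely beginning to differentiate at that age, and I'd have no cords to find them by.

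Third, I'll time the protein by co-staining NR5A1 and YFP at E12.5 and E13.5, in mutants alongside Cre-positive controls with wild-type alleles. That adds an E13.5 collection. I must score within Sertoli cells, because Leydig and rete testis cells keep their NR5A1, and their signal doesn't indicate failed deletion.

Fourth, I'll record reporter activation and protein loss as separate entries. Neither is the date on which Nr5a1 itself was excised.

For the Leydig question, I mainly need to know whether Dhh and Pdgfa change after the protein goes and before Leydig numbers do. I'll align those measurements to NR5A1 loss, and schedule the matings on the assumption that Cre is active at E12.5.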